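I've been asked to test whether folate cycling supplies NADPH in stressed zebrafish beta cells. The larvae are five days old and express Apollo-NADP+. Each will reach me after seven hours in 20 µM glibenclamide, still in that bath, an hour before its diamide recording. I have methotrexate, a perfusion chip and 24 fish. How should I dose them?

My instinct is to add the inhibitor on arrival and leave it in. Could it act on something else and hide its own effect? Methotrexate does so when present for all eight hours of stress, possibly by preventing NAD kinase from building extra NADP+.

But that takes prolonged exposure. My fish will have adapted for seven hours without it, and will see it for just one, which is the timing known to work.

So I'll simply add 50 µM methotrexate or vehicle on arrival, twelve fish each, keeping the glibenclamide. I'll fit plateau and half-time separately, expecting methotrexate to lower the plateau with no detectable change in half-time.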